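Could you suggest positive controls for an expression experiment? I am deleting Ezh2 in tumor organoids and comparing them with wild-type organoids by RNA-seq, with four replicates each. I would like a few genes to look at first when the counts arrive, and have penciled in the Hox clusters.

Use EZH2 protein loss and reduced global H3K27me3 as your controls, because the responding genes depend on how cells are grown. Mouse lung tumor cells induce Hox genes after deletion in monolayers, yet as organoids they keep H3K27me3 on those promoters and leave them off. Expect responses instead from tissue-lineage genes that shed the mark, such as Foxp2 in lung. Check raw Hox counts and report silent genes as unexpressed. This pattern rests on one model, so map H3K27me3 in your own organoids to see where it persists.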